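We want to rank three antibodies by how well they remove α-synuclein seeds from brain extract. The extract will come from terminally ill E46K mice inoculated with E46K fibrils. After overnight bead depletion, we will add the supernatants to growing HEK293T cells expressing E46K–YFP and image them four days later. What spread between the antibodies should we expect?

Possibly none. You are scoring a substance by a visible effect that takes more than its presence, and such scores underrate anything that is poor at the additional step. Microbiologists meet this when judging E. coli capsule production by colony slime. Sliminess probably depends on shedding the polymer, so heavy producers that hold on to it look modest.

Your seeds have to produce inclusions in proliferating cells, and with this brain material the matching E46K reporter can remain at background. The reason may be that slow aggregates are diluted by division faster than they grow. Even a useless antibody would then appear to leave no seeds behind.

Switch to full-length E46K,A53T–YFP. E46K is thought to supply compatibility with the seed, and A53T speed. Before ranking anything, confirm that extract treated with an irrelevant antibody gives clearly more aggregate fluorescence per cell than control-inoculated brain does. The response is variable, so compare all three antibodies on aliquots of the same extract.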